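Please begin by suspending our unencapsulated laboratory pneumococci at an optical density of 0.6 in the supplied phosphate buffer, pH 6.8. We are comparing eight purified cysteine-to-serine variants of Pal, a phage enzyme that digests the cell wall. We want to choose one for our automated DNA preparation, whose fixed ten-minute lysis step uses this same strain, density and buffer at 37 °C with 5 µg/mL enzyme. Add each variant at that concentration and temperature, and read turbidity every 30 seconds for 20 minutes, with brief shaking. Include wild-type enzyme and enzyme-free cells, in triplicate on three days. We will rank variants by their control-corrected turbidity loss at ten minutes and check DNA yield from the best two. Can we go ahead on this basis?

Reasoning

Pneumococci can lyse themselves through their autolysin, LytA, so some clearing could occur without Pal. The enzyme-free wells measure that background in the same suspension, along with any settling that the shaking fails to prevent. They would not separate out help that LytA gives once Pal has damaged the wall, but the same help will be available during the automated preparation, so it properly belongs in the result.

Replacing cysteine with serine can alter folding, stability or catalysis, and Pal relies on a catalytic cysteine, so a variant changed at that position should be essentially inactive. A single concentration and time point cannot tell us which property has changed. That would matter if we were comparing intrinsic catalytic rates, but we are choosing whatever works best at 5 µg/mL, in this buffer, on this strain, for ten minutes at 37 °C. A variant that unfolds or oxidizes during the assay should suffer similarly in use, and testing on three days will show whether the differences are repeatable.

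Several variants might clear the suspension before ten minutes, leaving them tied at the bottom of the turbidity range. Readings every 30 seconds will make that obvious, and with a fixed lysis step, finishing at four minutes offers little advantage over finishing at eight. A tie would simply mean that we have several suitable enzymes, with wild type showing whether any is an improvement.

Turbidity also measures light scattering, which need not track recoverable DNA exactly, since DNA can remain trapped in debris or be cut by nucleases. However, the variants all attack the same bond in the same cells, so there is little reason for equal clearing to release very different amounts. Measuring yield from the best two then checks the outcome we actually need.

We can go ahead as planned. The assay reproduces the conditions in which the enzyme will be used, and we can be quite confident that it will support a sound choice.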